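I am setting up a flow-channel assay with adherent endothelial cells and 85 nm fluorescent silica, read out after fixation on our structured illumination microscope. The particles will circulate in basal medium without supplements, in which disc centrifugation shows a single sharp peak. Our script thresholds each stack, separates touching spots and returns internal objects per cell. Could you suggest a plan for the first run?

A hasty count could score a clump of hundreds of particles as one object. Without serum, silica can agglomerate on membranes despite a sharp centrifugation peak. Such clumps can saturate your camera just as they do STED detectors, leaving nothing for the script to separate.

Dilute the particles freshly into medium with 10% fetal bovine serum. Since flow may change their behaviour, image one exposed channel first. Continue if spots are discrete and unsaturated, and lower the dose if large clumps remain. Describe the result as uptake in serum.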